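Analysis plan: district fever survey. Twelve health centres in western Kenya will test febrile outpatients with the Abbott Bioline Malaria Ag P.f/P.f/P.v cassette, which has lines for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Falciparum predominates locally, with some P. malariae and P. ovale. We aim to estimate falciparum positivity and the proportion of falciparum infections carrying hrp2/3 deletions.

A T2-only result can arise from falciparum without detectable HRP2, or from another species whose pLDH cross-reacts. It appears to be the usual result for malariae and ovale, so reading it as falciparum would inflate both our estimates.

The central rule is that T2 alone will be coded "malaria positive, species unresolved". It will count towards overall positivity, but will not enter falciparum totals, even provisionally, until confirmed.

1. Staff will record each line on valid tests and collect a dried blood spot before treatment. Line strength will not be used to assign species.
2. T1, with or without T2, will be coded falciparum, and T3 alone vivax. Neither excludes coinfection, and negative tests can miss malariae or ovale.
3. Unresolved patients will be treated promptly under national guidelines, covering possible falciparum.
4. PCR for all four species, or expert microscopy, will resolve these cases. Ovale patients will be recalled for assessment for relapse prevention.
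5. Only PCR-confirmed falciparum will be investigated for deletions.
6. Where confirmation is missing, falciparum positivity will be reported both excluding and including T2-only results.

We will estimate the falciparum share of T2-only results as dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. Hypothetical counts of 1,500, 60 and 40, with d at 0.02, give a share of only about a quarter.

The coefficients rest on thin evidence, especially for ovale, and may be lower at low parasite densities. Findings also differ between laboratories. We will therefore tabulate line patterns against PCR species, including samples with other patterns, and substitute local rates. Specificity will be calculated separately for each non-target species, because good performance against vivax can conceal poor performance against malariae.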